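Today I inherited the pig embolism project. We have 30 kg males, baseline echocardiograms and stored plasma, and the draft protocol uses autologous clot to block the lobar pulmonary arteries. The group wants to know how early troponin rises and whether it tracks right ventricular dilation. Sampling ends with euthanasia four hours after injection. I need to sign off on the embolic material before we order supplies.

I should keep the autologous clot. My concern would be its dissolving if we needed severe hypertension weeks later, and then I would choose long silk strands for durable proximal plugs. But our last sample comes at four hours, when a substantial clot burden will still be present. Fresh thrombus also matches the clinical event we are studying.

I will collect blood before any anticoagulant and let it set under identical conditions for each pig. After instrumentation, I will allow the anesthetized animal to stabilize and take new baselines, since catheter placement can itself release some troponin. Then I will give the clot in portions until imaging shows lobar obstruction and ventricular strain, holding off if blood pressure or output becomes unstable.

I will pair blood samples with echocardiograms and pressure readings at fixed times, keeping ventilation steady. Shams will receive the same catheters and saline so I can separate procedural injury from embolic injury. At necropsy I will map the emboli. The supply order can go ahead as drafted.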